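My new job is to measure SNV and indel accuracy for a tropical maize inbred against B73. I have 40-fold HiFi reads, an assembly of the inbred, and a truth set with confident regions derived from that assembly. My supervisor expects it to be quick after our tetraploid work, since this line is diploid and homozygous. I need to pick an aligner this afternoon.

The natural first move is Winnowmap2 plus the confident-region mask. But although it ties minimap2 in humans, I should expect lower F1 here. Reads from sequence B73 lacks can align confidently within the mask, hurting more than tetraploidy does.

I'll start with minimap2 and score both, because evidence for that ranking is limited. Then I'll simulate 10-fold and 30-fold reads from our assembly, retaining those originating mostly in one-to-one regions. If precision beats the unfiltered runs and no longer slips with depth, those homeless reads explain the errors.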